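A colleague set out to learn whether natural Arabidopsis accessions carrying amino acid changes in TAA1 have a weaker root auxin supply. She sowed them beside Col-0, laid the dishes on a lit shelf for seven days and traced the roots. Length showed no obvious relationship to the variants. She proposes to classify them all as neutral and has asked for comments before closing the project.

The classification is premature, since even the TAA1 mutant wei8 can pass for normal in that setup. More tracing would not solve this. Its weakness becomes conspicuous when plates stand vertically through three days of darkness and then four of continuous light, which disrupts gravitropism and causes meristem breakdown.

She should repeat the sowing that way at about 22°C, with Col-0 and wei8 on every plate. Alongside length, she should record the ratio of each root's vertical descent to its length, then inspect propidium iodide-stained tips by confocal microscopy for meristem size and degeneration. Negative results count only if wei8 is clearly abnormal. Otherwise, she should compare orientations and schedules using the two controls.

An abnormal accession would need auxin measurement or rescue, plus crosses linking the defect to TAA1, because accessions differ at many genes and naturally vary in root slant. The evidence for this treatment comes chiefly from wei8, and other alleles may behave differently. Unaffected accessions should be described as having no detectable root defect under the stated conditions.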